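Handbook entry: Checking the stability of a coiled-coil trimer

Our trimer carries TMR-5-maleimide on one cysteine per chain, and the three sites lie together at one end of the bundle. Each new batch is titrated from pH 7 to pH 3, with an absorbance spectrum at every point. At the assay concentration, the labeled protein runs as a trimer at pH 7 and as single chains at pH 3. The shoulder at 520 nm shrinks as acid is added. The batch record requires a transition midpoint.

Two rhodamines give the 520 nm H-dimer band only when they can both touch and lie face to face. With short tethers, a rigid bundle can hinder that alignment, so stacking may increase when the bundle loosens but stays assembled. Separation must then be read from homo-FRET anisotropy. This trimer, however, comes apart into free chains. Its dyes end up far beyond each other's reach, and the fading band can be read in the usual way.

1. Hold the protein concentration constant, because the dissociation midpoint depends on it.
2. Subtract a matched buffer blank, because baseline offsets distort absorbance ratios.
3. Calculate A520/A554 at each pH, since this ratio falls as stacked pairs become single dyes.
4. Fit a sigmoid against pH, including both plateaus so that the midpoint is well defined.
5. Record the result as the apparent dissociation midpoint. Note the concentration and labeling fraction beside it, because batches are comparable only when these match.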